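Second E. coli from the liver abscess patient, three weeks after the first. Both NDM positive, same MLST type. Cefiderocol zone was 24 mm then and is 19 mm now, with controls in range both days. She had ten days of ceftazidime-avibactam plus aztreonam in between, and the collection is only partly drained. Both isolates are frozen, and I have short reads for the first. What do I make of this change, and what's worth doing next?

Treat this as a probable fall in cefiderocol susceptibility in the same strain. A 5 mm fall with controls in range is more than I'd expect from routine variation. Although 19 mm is resistant by EUCAST, discs can overcall resistance in NDM producers even below the area of technical uncertainty, so report the category as pending an urgent MIC. Tell the clinical team now not to rely on cefiderocol until that is back, and press for further drainage, because the residual collection favours continued selection.

She needn't have received cefiderocol for this to happen, as ceftazidime-avibactam plus aztreonam can select cross-resistance. My first candidates are increased NDM copy number or expression, and changes in PBP3 or a CMY enzyme, often on a background of an existing PBP3 insertion. Loss of the iron transporter CirA is next, with porin or efflux changes possibly contributing. A mixed population from the outset is also plausible, and a shared MLST type doesn't prove direct descent.

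First, retest both isolates side by side in duplicate, with the same disc and agar lots and minimal subculture, since amplifications can be lost. Save any colonies inside the zone. Include aztreonam-avibactam, because whether her regimen still works is the most urgent question. Send both for cefiderocol MICs in iron-depleted broth and aztreonam-avibactam MICs, and test fallbacks such as tigecycline, amikacin and colistin. A cefiderocol MIC of 2 mg/L or less is susceptible even if the zone stays small. If the zones converge and the MICs match, the change was probably technical or unstable.

If the MICs confirm the difference, get short reads for the second isolate and map them to an assembly of the first. A handful of SNPs would support evolution within the patient. Compare ftsI, cirA, fiu, tonB, ompC, ompF, envZ and the beta-lactamase alleles, and estimate NDM and CMY copy number from depth relative to the chromosome. Look for insertion sequences and deletions too, which SNP calling misses. Add long reads only if you see amplification or find no explanation.

You can check the first isolate's reads today for a four-residue PBP3 insertion together with CMY-42, a combination that would raise concern about aztreonam-avibactam as well.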